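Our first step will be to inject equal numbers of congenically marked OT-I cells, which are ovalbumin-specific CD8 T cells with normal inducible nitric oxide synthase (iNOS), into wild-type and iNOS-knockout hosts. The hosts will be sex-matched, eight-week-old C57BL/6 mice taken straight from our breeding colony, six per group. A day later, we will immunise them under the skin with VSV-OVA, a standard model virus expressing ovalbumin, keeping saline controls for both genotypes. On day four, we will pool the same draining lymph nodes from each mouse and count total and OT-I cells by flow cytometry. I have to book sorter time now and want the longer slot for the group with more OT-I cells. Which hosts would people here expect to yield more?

The number of congenically marked cells in those nodes on day four will reflect how many arrived, divided, survived and stayed. Since the donor cells are identical, any consistent difference must come from their surroundings.

Activated T cells release interferon gamma, which helps induce iNOS in lymph node fibroblastic reticular cells and myeloid cells. The resulting nitric oxide diffuses into neighbouring T cells and restrains proliferation. Knockout hosts lack that brake. Your OT-I cells retain their own iNOS, but T cells make little nitric oxide compared with those host cells, so they are unlikely to erase the difference.

Nitric oxide can also be antiviral, so the genotypes might see different amounts of antigen. However, early control of VSV in the draining node depends mainly on type I interferon and subcapsular sinus macrophages, which the knockouts retain. If clearance were slightly slower, the additional ovalbumin would tend to favour expansion in the knockouts anyway.

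Unequal engraftment or departure from the nodes could distort the count as well. Your hosts share a background, age and sex, and have had no conditioning, so there is little reason to expect differential rejection within five days. The saline groups will reveal any baseline difference in seeding. Some effectors will be leaving by day four, but expansion in the nodes is still strong, and pooling the same nodes keeps the comparison fair. Counting total cells also lets you distinguish a higher OT-I number from a mere change in percentage. Six mice per group may leave a modest difference statistically uncertain, but your booking only needs the likelier direction.

I would expect the iNOS-knockout hosts to yield more OT-I cells after immunisation, with low and similar numbers in the two saline groups. I am fairly confident of that ordering, although individual mice may overlap. Go ahead as planned and give the knockouts the longer slot.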